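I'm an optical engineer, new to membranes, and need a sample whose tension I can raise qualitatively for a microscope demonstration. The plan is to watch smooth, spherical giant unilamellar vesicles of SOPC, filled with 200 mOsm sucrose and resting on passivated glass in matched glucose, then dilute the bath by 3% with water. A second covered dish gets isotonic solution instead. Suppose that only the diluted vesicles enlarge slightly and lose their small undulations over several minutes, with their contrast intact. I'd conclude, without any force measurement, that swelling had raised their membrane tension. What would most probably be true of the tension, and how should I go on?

Let me start with the size of the effect. Water crosses SOPC far faster than either sugar, so a 3% dilution drives roughly a 3% volume increase. For a sphere, that means 1% in radius and 2% in apparent area. The first part comes from smoothing out thermal undulations, and the rest from stretching the bilayer. With a stretching modulus a little above 200 mN/m, the tension could reach a few millinewtons per metre, though vesicles with more initial slack would end up far lower.

Could they have burst and relaxed? The tautest might open brief pores, and retained contrast doesn't exclude a small leak. It does exclude wholesale sugar exchange, however, and a vesicle that had relaxed to its starting tension would flicker again. Yours stay enlarged and quiet.

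The sugars also make the vesicles denser than the bath, pressing them gently against the glass, but this dilution barely changes that load. Slow glucose entry could swell them, though it would do so in both dishes. Adhesion can suppress undulations too, but the glass is passivated, and the isotonic addition reproduces the surface contact and the disturbance of pipetting. Evaporation is limited by covering and would deflate them anyway. Heating or damage from similar illumination should also appear in the control. Finally, could the membrane simply have become harder to bend? A change of about 6 mM glucose is much too small to make that plausible, and it wouldn't explain the enlargement.

I'm confident that the tension would have risen, and your qualitative conclusion needs no force measurement. Go ahead as planned, using the disappearance of flicker as the visible sign for your audience.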